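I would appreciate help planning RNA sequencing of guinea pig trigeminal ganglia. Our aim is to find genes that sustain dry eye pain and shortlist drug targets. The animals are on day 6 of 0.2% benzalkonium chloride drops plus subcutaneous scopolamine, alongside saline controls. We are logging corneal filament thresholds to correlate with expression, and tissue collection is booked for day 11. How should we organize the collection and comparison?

Ordinarily you would harvest once dryness appears, but day 11 would probably give you the genes of acute injury. These corneas are nearly insensitive then, and hypersensitivity emerges by about day 21 under continued exposure. Move collection to day 21 and maintain both agents, with veterinary oversight of ulcers. Because the timing is only loosely established, first verify that edema and ulcers have mostly healed, tears remain low, and animals blink at longer filaments than controls. Otherwise, review welfare and retest later. Collect both groups together and correlate expression with those final thresholds.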